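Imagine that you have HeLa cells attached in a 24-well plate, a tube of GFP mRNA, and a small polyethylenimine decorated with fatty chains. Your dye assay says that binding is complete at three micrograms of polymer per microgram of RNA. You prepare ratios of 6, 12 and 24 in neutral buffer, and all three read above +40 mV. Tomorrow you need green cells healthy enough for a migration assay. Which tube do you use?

Most of us would reach for ratio 6, because the RNA is bound and extra polycation harms cells. But binding RNA and staying dispersed are separate jobs, and the second can take more polymer. That tube may hold micron-sized aggregates, whatever its charge. Settling speed rises with diameter squared, so triple the width means nine times the speed. That is probably why a lean mixture can give you greener, sicker cells than a rich one.

So put all three through light scattering at the age you would use them, preferably in medium as well. If ratio 6 is huge, mix it afresh at pH 5.4, changing nothing else. Compare survival at equal RNA doses, with wells for buffer alone and polymer alone. Did the particles shrink and the cells recover? Then you have evidence against the aggregates, because you removed no polymer.

For your assay, try ratio 12 next, provided it is dispersed, and check that the cells express enough and migrate normally. The evidence here is limited, so test each new carrier yourself.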